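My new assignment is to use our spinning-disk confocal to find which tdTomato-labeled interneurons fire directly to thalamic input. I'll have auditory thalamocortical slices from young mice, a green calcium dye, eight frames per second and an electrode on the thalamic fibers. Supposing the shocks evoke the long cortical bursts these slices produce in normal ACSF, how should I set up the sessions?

My frames can't separate direct spikes from burst-driven ones. Less current is tempting, but these UP states can appear before any detectable short-latency firing as intensity rises, so I could lose the interneurons I want. I'll quiet the network with 40 μM APV, at a current strong enough for consistent bursts beforehand and weak enough for the block to hold. The early field potential must persist. Even then, some directly driven cells may go silent, perhaps certain types especially, so I'll describe my list as a subset that may be skewed.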